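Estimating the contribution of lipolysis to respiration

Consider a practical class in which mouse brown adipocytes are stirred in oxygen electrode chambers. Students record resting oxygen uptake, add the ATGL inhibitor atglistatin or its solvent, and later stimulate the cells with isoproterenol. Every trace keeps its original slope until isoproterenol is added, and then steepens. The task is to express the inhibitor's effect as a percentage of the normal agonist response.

Compare the slopes before and after the inhibitor first. When a drug accelerates resting respiration, as thapsigargin can in adipocytes, measuring from the post-drug rate can suggest inhibition despite an unchanged peak. Here the slopes are equal, so the customary baseline serves.

For each chamber, take the maximal stimulated uptake rate minus the rate just before isoproterenol. Percent inhibition is 100 × (1 − mean atglistatin response / mean solvent response). Provided the cells remain viable, a diminished response is evidence that lipolysis supports the stimulated respiration.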